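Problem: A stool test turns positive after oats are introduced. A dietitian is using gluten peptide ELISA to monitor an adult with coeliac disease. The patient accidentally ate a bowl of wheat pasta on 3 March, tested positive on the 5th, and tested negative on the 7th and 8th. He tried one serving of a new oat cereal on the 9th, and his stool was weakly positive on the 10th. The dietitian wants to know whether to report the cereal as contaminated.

Blaming the cereal would treat two negative stools as evidence that the pasta was gone. Excretion after grams of gluten can stop for days and resume a week or more after the meal. A weak signal does not help, because late excretion and fresh traces give similar concentrations.

Diagnosis: Count from each possible exposure. Allow 0.5–3 days for an amount near 50 mg, and 0.5 to at least 8 days for grams. This sample is one day from the oats and seven from the pasta, so both fit. Chart it as "indeterminate, possible carryover", explaining that the timing suits the cereal but delayed excretion cannot be excluded. It still indicates recent gluten exposure.

Remedy: Have the cereal itself assayed. Before any reintroduction, require both negative stools and a gap of well over a week since the pasta. A fortnight is prudent, although untested. Paired urine tests can flag fresh intake but may miss traces.

Limits: These timings come from sparse data in healthy adults taking capsules. Serial stools before reintroduction will help show this patient's own pattern.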